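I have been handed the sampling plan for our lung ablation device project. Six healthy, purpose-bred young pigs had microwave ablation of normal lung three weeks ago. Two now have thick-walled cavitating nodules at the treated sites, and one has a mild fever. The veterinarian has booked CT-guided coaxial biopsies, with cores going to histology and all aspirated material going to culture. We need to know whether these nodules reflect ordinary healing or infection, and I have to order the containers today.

My first thought is whether pathology needs a share of the syringe. With an unexplained lung mass, I would want some fixed for a cell block, because a cutting needle can return benign tissue from a cancer while suction collects the malignant cells it passed by.

That depends on there possibly being a tumor. These are young animals whose lungs were normal three weeks ago, and the nodules sit exactly where we made the burns. I am distinguishing sterile necrosis from infected necrosis. The cores will show the tissue reaction, and the fluid is most useful with its organisms alive. I will keep the veterinarian's plan.

For each pig, I need to arrange the following:

1. We will choose the target from the planning scan and keep that image visible, since bleeding during the procedure can blur the lesion's edge.
2. We will take two or three cores from the wall and put them in 10% formalin. I will request bacterial and fungal stains with the routine sections.
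3. Once the gun is out, we will aspirate through the introducer with a 10 mL syringe, provided the animal is stable.
4. All of that material will go unfixed for aerobic, anaerobic and fungal culture. I will ask the laboratory today about containers, minimum volumes and whether the herd history warrants mycobacterial testing.
5. The veterinary team will watch for pneumothorax and airway bleeding during recovery.

Growth of a plausible organism together with suppuration or organisms in the sections would support infection. Bland necrosis with an organizing rim and no growth would favor healing, although cultures can miss infection, so we would keep following temperatures and scans. I am ordering formalin pots for the cores and sterile transport containers for the fluid.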